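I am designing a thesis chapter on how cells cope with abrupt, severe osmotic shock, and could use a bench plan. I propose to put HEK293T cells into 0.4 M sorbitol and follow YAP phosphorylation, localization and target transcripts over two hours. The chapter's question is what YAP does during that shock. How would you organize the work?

Keep the treatment you have chosen. It would mislead if you were using it to infer what happens under a modest rise, such as that in the regenerating mouse colon. The equivalent there is about 0.1 M, which causes an OXSR1-dependent drop in YAP phosphorylation in HeLa cells within 20 minutes, in contrast to the increase that 0.4 M causes in HEK293T cells. Your subject is severe shock itself, so the conventional dose is exactly the condition you need.

1. Seed all dishes and coverslips at one density, and use the same serum level throughout. Both affect how phosphorylated YAP is before you begin.

2. Dissolve 7.29 g of sorbitol in complete medium, bring it to 100 mL, filter it and warm it to 37 °C. This gives 0.4 M.

3. Switch the cells into this medium, and switch controls into warm medium without sorbitol. Collect both groups at 20, 60 and 120 minutes.

4. Lyse quickly on ice with phosphatase inhibitors, and quantify phospho-S127 relative to total YAP. Expect an increase, but verify it in your cultures, because different groups obtain different results.

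5. Fix coverslips at the same times, stain for YAP, and score nuclear against cytoplasmic signal. YAP can move into the nucleus at this dose despite being more phosphorylated, so that combination wouldn't indicate a failed experiment.

6. Extract RNA from sister dishes and measure CTGF and CYR61. Wait for these values before writing that shock activates or inhibits YAP, since the blot can't settle that by itself.

7. Repeat the time course with independent cultures on at least three days, comparing each treated sample with the control collected alongside it.

Run the chapter's experiments at 0.4 M, and describe the findings as the response of HEK293T cells to severe osmotic shock.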